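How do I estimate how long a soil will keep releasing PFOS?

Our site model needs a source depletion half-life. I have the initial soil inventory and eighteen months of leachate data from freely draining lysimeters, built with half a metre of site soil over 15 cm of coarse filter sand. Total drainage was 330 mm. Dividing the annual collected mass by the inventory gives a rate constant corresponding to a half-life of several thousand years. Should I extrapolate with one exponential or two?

Leachate records only the PFOS that has crossed both soil and sand, and drained sand stores it at air-water interfaces. At roughly 65 mm per drained centimetre, your bed could require about 1,000 mm before breakthrough, triple what you collected. Either extrapolation could greatly overstate the half-life.

First extract the whole bed with its pore water, add that PFOS to the collected mass, and recalculate the release rate. The delay estimate is uncertain severalfold, so check it with PFOS and a conservative tracer under realistic unsaturated flow. Next time, omit the bed or keep its delay below a tenth of expected drainage.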